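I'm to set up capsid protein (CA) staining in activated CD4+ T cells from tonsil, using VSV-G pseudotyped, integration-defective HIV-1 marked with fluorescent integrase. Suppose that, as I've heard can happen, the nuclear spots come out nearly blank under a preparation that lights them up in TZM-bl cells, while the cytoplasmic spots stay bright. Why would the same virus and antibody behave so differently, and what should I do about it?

Nuclear complexes in activated CD4+ T cells carry CA that antibodies can't readily reach. In TZM-bl cells, either the capsid-binding drug PF74 or methanol uncovers it. These T cells need the two together. Bright cytoplasmic spots tell me nothing about access in the nucleus.

As for why, the likeliest cover is the host protein CPSF6. PF74 does displace it, but the drug might also reveal CA by opening capsids or moving them, so a restored signal wouldn't prove that CPSF6 was responsible. The extra need for methanol in T cells remains unexplained. Fortunately, the procedure works without my settling either point.

1. I'll allow time for nuclear entry, then add 15 µM PF74 at 22 hours for 2 hours, alongside a DMSO control. I can't assume that the 30 minutes that suffice in TZM-bl cells will do.
2. I'll fix for 15 minutes in 4% formaldehyde and permeabilize for 20 minutes in 0.5% Triton X-100.
3. I'll extract for 10 minutes in ice-cold methanol, then wash, block and stain. While setting up, I'll also include each single treatment and a sample with neither.
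4. I'll define spots in three dimensions from the integrase signal and divide their CA intensity by that of glass-bound virions in the DMSO sample.
5. I'll count integrase spots per nucleus with and without the drug. Whether PF74 makes spots vanish is disputed, and losses could leave me an unrepresentative set.

I expect the nuclear spots to average brighter than whole virions. One spot may contain several capsids, so that won't show that any of them is complete.

At this dose PF74 can also open capsids within an hour and move complexes out of nuclear speckles. I'll therefore take location, integrity and DNA exposure from cells that never see it, and use both treatments to decide whether CA is present.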